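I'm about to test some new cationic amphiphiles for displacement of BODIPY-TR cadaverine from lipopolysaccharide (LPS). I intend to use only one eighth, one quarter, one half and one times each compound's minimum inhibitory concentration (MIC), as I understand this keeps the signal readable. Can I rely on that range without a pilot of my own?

No. That range comes from two related amphiphiles under one set of conditions, where fluorescence rises until about the MIC and then falls, so your compounds could peak elsewhere. Titrate from one eighth to four times the MIC, with and without LPS. Keep everything if the curve rises or plateaus and the LPS-free signal is flat. Work below any LPS-dependent peak, and lower the doses or change assay if both series fall. If a pilot is impossible, try your four doses first, inspect every curve, and compare only rising points at matched molar concentrations.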